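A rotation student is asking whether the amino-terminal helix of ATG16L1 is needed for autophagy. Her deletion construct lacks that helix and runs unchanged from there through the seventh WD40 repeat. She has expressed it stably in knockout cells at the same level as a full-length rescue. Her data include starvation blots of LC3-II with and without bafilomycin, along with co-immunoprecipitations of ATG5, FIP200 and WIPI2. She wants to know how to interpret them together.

Lipidation requires ATG16L1 to reach the membrane, helped by FIP200 and WIPI2, while carrying ATG12–ATG5 on its amino-terminal helix. Lysosomes then consume LC3-II, and bafilomycin stops that consumption. It follows that flux equals loading-normalized LC3-II with bafilomycin minus that without it.

Lost flux identifies a required region provided the deletion has not disabled other parts. Cutting out one WD40 repeat violates this condition, because the broken propeller can abolish lipidation and FIP200 binding despite an intact binding site. Even the milder removal of the whole domain can delay induction and reduce basal turnover. Findings vary among labs, so such constructs need checking in your own cells.

Her construct keeps all seven repeats, so there is no partial propeller to interfere. She should calculate flux for each line, compare the mutant with the rescue and knockout, and normalize each binding partner to the ATG16L1 recovered. If flux and ATG5 binding disappear while FIP200 and WIPI2 binding persist, the ordinary reading is right: the helix is needed to bring ATG5 into the complex.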